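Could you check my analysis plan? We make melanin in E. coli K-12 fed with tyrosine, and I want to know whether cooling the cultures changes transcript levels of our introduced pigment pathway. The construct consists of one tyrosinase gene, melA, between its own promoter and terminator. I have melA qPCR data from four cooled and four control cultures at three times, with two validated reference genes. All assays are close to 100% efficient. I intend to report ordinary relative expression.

Your plan is sound. One assay can mislead when it stands in for a cluster of genes, because even co-transcribed neighbors can respond differently to stress. Your construct contains only melA, so you have already measured everything your question covers.

For each sample, subtract the mean reference Cq from the melA Cq to get ΔCq. At each time, mean control ΔCq minus mean cooled ΔCq gives the log2 fold change. Calculate confidence intervals with cultures as the replicates, and report the result as the construct's transcript response.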